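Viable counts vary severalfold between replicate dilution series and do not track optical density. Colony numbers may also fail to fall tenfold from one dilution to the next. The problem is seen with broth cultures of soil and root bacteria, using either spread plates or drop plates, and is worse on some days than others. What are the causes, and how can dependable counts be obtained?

The likeliest cause is clumping. Many soil and root bacteria form aggregates that each give one colony and break up unpredictably during dilution, which explains both the scatter and the failure to fall tenfold. Aggregation also changes with culture age, so some days are worse.

The causes to check, in order, are these:

- Cells are clumped. Use exponential cultures grown in low-sugar medium, add 0.01 to 0.05% Tween 80 to the diluent, and vortex with sterile glass beads for a minute. Brief bath sonication helps stubborn flocs, using the shortest time at which counts plateau.
- Transfers are inaccurate. Change tips at every step, vortex each tube just before sampling, and transfer at least 100 µL into 900 µL.
- Cells die or stick to tubes. Use phosphate-buffered saline or 10 mM magnesium sulphate instead of water, and plate within 20 minutes.
- Plates vary. Dry them consistently so that drops soak in within about 15 minutes, and avoid hot spreaders.
- Optical density is misleading. Slime, storage granules and dead cells affect it, so calibrate for each strain, medium and growth phase.

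To separate these, first look for aggregates under phase contrast. Then split one culture, disperse half, and run three independent dilution series from each half, plating in triplicate immediately and after an hour. Higher, tighter counts after dispersal indicate clumping, while a fall with time implicates the diluent or tubes. Scatter among plates from one tube points to plating, and disagreement between well-dispersed series points to pipetting.

For routine work, count 30 to 300 colonies per spread plate or 3 to 30 per 10 µL drop, before slimy colonies merge, and recheck for late ones. Chance alone gives a standard deviation of about 10% on 100 colonies and 30% on ten, so pool at least five drops. Independent series should then agree within roughly 20 to 30%. If a strain won't disperse, measure biomass as total protein and report its counts as minimum estimates.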